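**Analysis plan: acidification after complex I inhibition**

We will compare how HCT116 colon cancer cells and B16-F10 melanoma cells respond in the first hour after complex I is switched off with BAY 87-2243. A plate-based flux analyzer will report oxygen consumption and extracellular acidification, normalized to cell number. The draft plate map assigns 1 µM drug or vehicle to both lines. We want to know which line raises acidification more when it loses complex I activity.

**Dosing.** The shared concentration will be replaced, because it would compare full with incomplete inhibition. B16-F10 needs about twenty times more of this drug for acute blockade. Since the estimates come from few replicates, we will titrate around 1 µM in HCT116 and 20 µM in B16-F10, with matched DMSO no higher than 0.1%.

Basal readings will be followed by inhibitor, oligomycin, separately titrated FCCP, and rotenone plus antimycin A. Each line's working dose will be the lowest that leaves no FCCP-stimulated respiration above the final reading.

**Specificity.** A high dose will not be rejected for its size, as 20 µM spares B16-F10 complex I knockouts. We will compare drug with vehicle in parental and isogenic knockout cells over 72 hours, in high-glucose medium containing pyruvate and uridine. Only parental cells should slow. Because this misses effects that leave growth intact, passing is not proof of perfect selectivity. Permeabilized cells must also lose most pyruvate/malate-driven ATP synthesis while retaining succinate-driven synthesis.

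**Decision.** We will compare acidification only at doses passing these checks, changing dose or drug wherever knockouts slow.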